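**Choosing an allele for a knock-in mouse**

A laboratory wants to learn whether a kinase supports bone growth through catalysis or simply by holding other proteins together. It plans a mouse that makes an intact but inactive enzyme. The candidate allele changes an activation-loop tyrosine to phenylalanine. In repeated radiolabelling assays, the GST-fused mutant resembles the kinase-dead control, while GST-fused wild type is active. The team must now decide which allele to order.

The mouse experiment depends on the allele being inactive without its purification tag. If the native mutant retains activity, normal bones could be wrongly taken as proof that catalysis is unnecessary.

The existing assays leave that possibility open. A conservative mutant can lose almost all activity when fused to GST yet remain active when fused to MBP. Wild type may work in both settings and give no warning. Repetition, even with different detection chemistry, simply confirms the behavior of the GST construct.

Before ordering, make wild type, candidate and kinase-dead control with both tags, in parallel and in several independent preparations. This is the most valuable step. Also release the kinase from part of each preparation and remove the tag, bearing in mind that cleavage may not undo earlier folding or phosphorylation differences.

Assay self-phosphorylation and substrate phosphorylation together, with matched kinase molarity and reactions in the linear range. For every format, calculate:

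Relative activity = (candidate rate − kinase-dead rate) / (wild-type rate − kinase-dead rate).

Values consistently near zero support treating the allele as inactive in vitro. Consistently retained activity rules it out for this purpose. If formats differ by more than preparations do, the effect is construct-dependent. Hold the order and examine aggregation, stability and directly measured activation-loop phosphorylation. Do not pick the more convenient result, because it is unknown which tag better represents the native enzyme.

Then express the candidate from its native promoter in null cells, alongside a wild-type rescue, and verify similar protein abundance. Interpret this together with the biochemistry, since failure to complement can arise from disturbed regulation as well as lost catalysis.

Support for this concern is narrow. Its frequency and cause are not established, and tag removal is a precaution rather than a proven remedy. Checking your own protein nevertheless costs far less than breeding an uninterpretable mouse line.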